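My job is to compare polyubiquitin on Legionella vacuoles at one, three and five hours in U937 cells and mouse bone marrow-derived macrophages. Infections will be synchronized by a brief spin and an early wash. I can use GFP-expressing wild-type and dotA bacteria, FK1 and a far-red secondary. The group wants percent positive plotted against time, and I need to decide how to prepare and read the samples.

Staggered entry would blur a time course, but the spin and wash should keep the vacuoles close in age.

What does "positive" actually mean, though? It means that I can see an edge against whatever lies beside it. Any count made that way depends on the neighbourhood as well as the object, and a probe that lights up both can make a well-labelled object disappear.

My vacuoles sit in cytosol that has its own polyubiquitin. If that pool stains strongly in U937, their curve could be pushed down, and I might describe recruitment as weak or late. A secondary-only coverslip wouldn't warn me, because this glow comes from FK1 itself.

I shouldn't assume the worst. Both hosts usually give something like 55–80% positive wild-type vacuoles without special treatment, although I can't count on that at every time point. Experience with U937 masking varies between labs for no known reason, so I need to look at ours.

I'll run a pilot on intact cells, with both strains in both hosts, and hold the microscope settings fixed with nothing saturated. If wild type stands clearly apart from dotA, the time course stays in intact cells, with at least 100 vacuoles per replicate.

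If the cytosol swamps the wild-type rings, I'll switch both hosts to vacuoles spun onto coated coverslips from a postnuclear supernatant. That means gentle breakage in cold, isotonic buffer with protease and deubiquitinase inhibitors and no detergent, plus a membrane marker so that bare bacteria aren't counted as negative vacuoles.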